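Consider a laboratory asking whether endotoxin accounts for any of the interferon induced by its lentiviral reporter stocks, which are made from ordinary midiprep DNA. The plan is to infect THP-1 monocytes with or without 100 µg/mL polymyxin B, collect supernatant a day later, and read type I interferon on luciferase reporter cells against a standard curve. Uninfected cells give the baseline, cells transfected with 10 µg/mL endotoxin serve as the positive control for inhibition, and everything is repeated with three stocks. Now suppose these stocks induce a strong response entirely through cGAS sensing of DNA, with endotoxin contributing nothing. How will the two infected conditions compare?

I start with the intended job: polymyxin B binds lipid A, and if endotoxin contributes nothing, that removes no stimulus. Any difference would have to come from something else the drug does to the cells, the stock or the readout.

Could it suppress DNA sensing or interferon production generally? It is a membrane-active cationic peptide, and 100 µg/mL, roughly 75 µM, is a generous dose. But it strongly prefers bacterial membranes to cholesterol-rich mammalian ones, and it has no established role as an inhibitor of cytosolic cGAS or STING. To mimic a substantial endotoxin contribution, it would have to disable a large share of the cells within a day. Mild stress seems much likelier in serum-containing medium.

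Its charge could also push the other way, by helping virions attach as polybrene does, or by binding leftover plasmid and carrying it into cells. However, it has only about five positive charges, which makes it a weak bridging and condensing agent in physiological salt and serum. Plasmid would also need to escape endosomes to reach cGAS. I could imagine a modest increase, but I would not predict a large one.

Finally, the drug travels with the supernatant onto the reporter cells, where it could lower the light output relative to drug-free standards. Any dilution reduces that exposure, and I see no strong reason for it to block interferon receptor signalling. Adding the same concentration to an interferon standard would check this cheaply.

I therefore expect the two infected conditions to give similar, strong interferon readings, well above uninfected cells, for all three stocks. Provided the endotoxin control responds and is inhibited by polymyxin B, that would correctly indicate that endotoxin makes no appreciable contribution.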